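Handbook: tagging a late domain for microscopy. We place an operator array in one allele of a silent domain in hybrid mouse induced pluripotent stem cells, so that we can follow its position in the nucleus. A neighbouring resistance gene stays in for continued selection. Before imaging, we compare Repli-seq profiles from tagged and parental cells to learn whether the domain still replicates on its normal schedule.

Most people would start with a stock mouse PGK cassette. That promoter can make late chromatin replicate earlier, which would alter the domain we hope to watch.

1. Build the marker with human PGK instead, because it permits selection while rarely disturbing timing. Align the promoter sequence to both species, as plasmid labels can be ambiguous.

2. Use a compact resistance gene with a polyA signal, pointing away from long genes. Either PGK can advance timing through a long transcription unit.

3. Prepare a marker-only insertion at the same position. The recommendation comes from embryonic stem cells and needs checking in reprogrammed cells.

4. In biological replicates, obtain log2(early/late) for each allele in 50-kb bins. Let D be the tagged allele minus its homolog. The shift is D(clone) − D(parent), which removes natural allelic differences.

5. Inspect single bins and the domain mean, and confirm an unchanged profile by multi-fraction Repli-seq. Two fractions can overlook small changes in very late DNA.

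6. Look for readthrough in allele-resolved nascent RNA, since polyA signals can leak. Redesign or excise any marker that shifts timing.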